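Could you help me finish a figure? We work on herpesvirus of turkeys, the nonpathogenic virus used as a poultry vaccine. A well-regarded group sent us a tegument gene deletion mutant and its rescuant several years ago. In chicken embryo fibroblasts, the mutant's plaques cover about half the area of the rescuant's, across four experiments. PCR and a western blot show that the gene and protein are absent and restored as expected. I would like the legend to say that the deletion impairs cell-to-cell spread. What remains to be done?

Your legend assumes that the viruses match outside that gene, and neither assay tests this. Donated pairs can be correct at the target yet differ by a dozen or more protein-altering mutations, whose effects recur in every experiment. How often this happens is unknown, so check yours.

Sequence both complete genomes from the stocks you plated, avoiding extra passage, and include the parent if obtainable. Using one reference, confirm the deletion's endpoints and search for substitutions, indels, larger losses and sequence from related viruses. Flag unresolved repeats. Annotate coding effects and calculate each variant's share of the reads at its site, since intermediate shares suggest mixtures.

Then ask whether the rescuant carries essentially all the mutant's near-fixed variants outside the repair, and whether it has any of its own. If only the deletion distinguishes them, keep your legend, bearing adjacent genes in mind. If not, derive a new pair from one clone, sequence it and remeasure.

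Until then, write: "Mutant plaques had about half the control area. Only the target locus was verified, and other mutations have not been excluded."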